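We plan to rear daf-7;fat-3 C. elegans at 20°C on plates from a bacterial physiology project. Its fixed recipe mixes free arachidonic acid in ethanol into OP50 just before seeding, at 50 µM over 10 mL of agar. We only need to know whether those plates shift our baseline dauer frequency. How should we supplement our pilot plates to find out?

Best answer: You are offering a compound to an intact animal, and when little gets inside, its biological importance is easily underestimated. Healed tadpole tails mislead in this way, staining weakly for RNA in their central rod because wound tissue keeps reagents out. In your strain, the free acid can fail to reduce dauers where methyl arachidonate succeeds, probably through a difference in uptake. Anyone asking whether the lipid matters should feed the ester.

You, though, are asking what a fixed recipe does. Poor uptake may well occur, but it would occur equally on the plates you eventually use, so it is part of the correct answer.

Use the free acid. Mix 5 µL of 100 mM stock into each plate's bacteria, or whatever stock the recipe specifies, and compare with your ordinary plates. Add 80–100 eggs to each and count dauers after 72 hours.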